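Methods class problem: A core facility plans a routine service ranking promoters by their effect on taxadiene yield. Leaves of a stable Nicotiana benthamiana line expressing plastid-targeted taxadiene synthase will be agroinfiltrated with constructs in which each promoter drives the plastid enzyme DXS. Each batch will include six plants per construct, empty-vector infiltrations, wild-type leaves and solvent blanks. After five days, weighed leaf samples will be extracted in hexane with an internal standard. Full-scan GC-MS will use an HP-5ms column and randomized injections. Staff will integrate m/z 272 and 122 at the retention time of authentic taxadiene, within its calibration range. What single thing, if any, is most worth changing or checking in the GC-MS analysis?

I need to know whether anything could make the integrated signal misrepresent taxadiene differently across promoters. The obvious candidate is a coeluting leaf compound. The ion at m/z 272 is shared by diterpene hydrocarbons generally, so it would be weak evidence alone. However, m/z 122 is a strong, characteristic taxadiene fragment, retention time is anchored to an authentic standard, and wild-type leaves show the native background. Empty-vector infiltrations supply the baseline for the synthase line, including its response to Agrobacterium.

A subtler possibility is that DXS raises other isoprenoids, creating an interference absent from those controls. Extra precursor could yield geranylgeraniol or geranyllinalool, which can dehydrate in a hot inlet to products of mass 272. To distort the ranking, though, such a product would have to coelute with taxadiene and contribute substantially at m/z 122. These acyclic compounds fragment mainly to ions such as 69, 81 and 93, and interference at 272 alone would show up as disagreement between the two ions already being integrated. The plant's abundant diterpene glycosides are too polar to extract appreciably into hexane.

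Taxadiene synthase also makes a minor double-bond isomer, but every sample contains the same enzyme, and supplying more precursor should not materially change its product proportions. I would therefore expect the main peak to track total output. Taxadiene itself is a hydrocarbon that runs well on an HP-5ms without derivatization.

That leaves ordinary quantitative errors. Saturation could compress differences among the strongest promoters, but measurements stay within the calibration range. Weighing and the internal standard account for sample size and much of the extraction and injection variation, solvent blanks expose carryover, and randomization keeps drift from lining up with construct. Six plants per construct give an estimate of biological scatter.

I see little risk that the GC-MS analysis will misrank the promoters, and I would run it as planned.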